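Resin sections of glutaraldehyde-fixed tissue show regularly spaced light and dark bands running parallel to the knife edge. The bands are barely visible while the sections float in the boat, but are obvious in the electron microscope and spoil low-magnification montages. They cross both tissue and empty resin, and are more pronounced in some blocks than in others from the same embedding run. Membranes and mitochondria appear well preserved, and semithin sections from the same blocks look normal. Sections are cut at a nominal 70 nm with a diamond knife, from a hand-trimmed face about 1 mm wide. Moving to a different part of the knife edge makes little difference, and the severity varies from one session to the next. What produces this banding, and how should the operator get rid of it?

This is chatter, a periodic variation in section thickness caused by vibration between block and knife. Bands crossing empty resin rule out fixation, and a knife defect would leave marks perpendicular to the edge. The best bet is a face that is too wide on a poorly supported tip, since hand trimming would explain the differences between blocks and reclamping those between sessions.

Work through these in order:

1. Retrim the block. Aim for a trapezoid 0.25 to 0.5 mm wide on a short, broad pyramid, with clean, parallel top and bottom edges. This lowers the cutting force and stiffens the tip. If the montage needs a larger area, make the face narrow along the knife edge and longer in the cutting direction.

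2. Tighten everything. Seat the block deep in the chuck with only 2 to 3 mm protruding, then check the chuck, specimen arc, knife and stage locks.

3. Adjust the cut. Start at 0.6 to 1 mm/s and the knife maker's clearance angle, usually 6 degrees. If bands remain, halve the speed, then try a degree more or less clearance. Start the cutting window well above the face so the arm settles first.

4. Exclude outside vibration. Ripples in the boat's reflection with the motor stopped are a giveaway. Check that the isolation table floats, switch off nearby pumps and keep hands off while cutting.

5. Check the cure. If particular blocks still chatter and feel soft or dent under a fingernail, give epoxy blocks another 24 hours at 60 °C.

The quickest test is to cut one bad block before and after retrimming and reclamping, then compare the grids in the microscope, since the boat view is unreliable here. If the bands persist, cut a known good block. A clean result implicates the resin, while chatter implicates the instrument or room.

As a fallback, try a 35 degree knife or another microtome. If the second instrument cuts cleanly, have the first serviced.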